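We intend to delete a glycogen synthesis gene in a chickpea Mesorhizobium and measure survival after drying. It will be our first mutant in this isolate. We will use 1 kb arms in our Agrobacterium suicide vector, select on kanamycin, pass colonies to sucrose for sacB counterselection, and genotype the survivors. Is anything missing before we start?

Your procedure changes hosts, yet its first essential event is never observed directly. If that event fails, background survivors can carry you to the end, where the wrong step gets blamed.

Here, native kanamycin resistance could pass for integration, leaving you troubleshooting sucrose. Some Agrobacterium strains give no crossovers with a method that works in others, and no extra screening or counterselection repairs that. The cause is unknown, and in Mesorhizobium it is only a possibility.

Plate untransformed cells on your antibiotics, and test putative integrants by junction PCR. If none is real, try a replicating donor, first checking that pVS1 and sacB function in your isolate. Put an FRT-flanked cassette of sfGFP and a suitable resistance gene between the arms, with sacB and eforRed on the backbone. Grow eight transformants without antibiotics, then select on 10% sucrose plus the cassette's antibiotic. Verify green, non-red colonies by PCR across both arms, and remove the cassette with Flp.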